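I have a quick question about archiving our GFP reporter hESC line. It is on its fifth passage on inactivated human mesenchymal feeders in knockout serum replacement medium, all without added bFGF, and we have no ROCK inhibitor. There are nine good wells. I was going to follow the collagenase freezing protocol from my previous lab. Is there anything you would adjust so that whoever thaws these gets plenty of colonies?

Yes, switch to Accutase and freeze a strained single-cell suspension in your normal DMSO medium, one well to a vial. Although lone cells survive poorly, on your feeders they can return more colonies overall than collagenase clumps. Label the vials for thawing onto mesenchymal feeders with no bFGF, which hinders single-cell recovery there. The size of the benefit is uncertain, so first test a well by each route. About twelve days after thawing, count undifferentiated, alkaline phosphatase-positive colonies, correct for the fraction plated, and let that decide.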